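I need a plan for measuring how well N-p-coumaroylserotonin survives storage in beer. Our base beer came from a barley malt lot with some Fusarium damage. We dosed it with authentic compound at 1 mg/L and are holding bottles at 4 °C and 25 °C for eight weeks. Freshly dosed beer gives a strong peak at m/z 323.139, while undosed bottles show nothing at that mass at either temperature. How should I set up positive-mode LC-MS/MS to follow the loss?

Optimize the transitions directly on the authentic compound you added, because that is exactly the substance you are following.

Tuning on this standard becomes risky when an unknown beer feature has been named from its mass and general spectral resemblance. With Fusarium culmorum-infected malt, a native feature at 323.140 can produce cinnamoyl at 131.050 in place of coumaroyl at 147.044, its extra oxygen residing in the amine portion. Your undosed bottles have no signal at that mass, and your peak comes from a known addition, so there is no identity to resolve.

1. Infuse the standard, optimize 323.1 → 147.04, and select another strong product ion as the qualifier.
2. Prepare fresh calibrators in undosed beer, extending from your quantification limit to above 1 mg/L. This accounts for matrix suppression.
3. Degas and extract all bottles identically, including a freshly spiked quality control in each run to track recovery and drift.
4. Measure replicate bottles at each time and temperature. Calculate the percentage remaining as 100 × stored concentration / initial concentration.

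Report the results as N-p-coumaroylserotonin concentrations.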